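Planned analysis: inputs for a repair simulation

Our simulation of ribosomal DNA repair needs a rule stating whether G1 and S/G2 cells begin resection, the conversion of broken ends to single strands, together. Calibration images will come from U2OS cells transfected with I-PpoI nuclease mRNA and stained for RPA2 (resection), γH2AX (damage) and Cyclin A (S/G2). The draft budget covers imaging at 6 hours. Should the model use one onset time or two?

We will add a 2-hour fixation from the same transfection. With I-PpoI mRNA, U2OS resection is predominantly in S/G2 through 2 hours and begins in G1 by roughly 4, so calibrating at 6 alone could wrongly favor a shared onset.

At both times, we will compare nucleolar RPA foci per damaged cell by Cyclin A status, subtracting each group's inactive nuclease background. Late G1 foci will be tabulated separately, since their dependence on resection enzymes remains to be confirmed. If S/G2 leads at 2 hours, the model will use two onsets.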